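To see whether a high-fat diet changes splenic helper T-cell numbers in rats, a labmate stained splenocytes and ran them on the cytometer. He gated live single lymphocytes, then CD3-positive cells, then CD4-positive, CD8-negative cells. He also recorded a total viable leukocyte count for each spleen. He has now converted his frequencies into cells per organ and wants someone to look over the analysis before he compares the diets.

Rat spleen gives inflated helper T-cell counts when every CD4-positive lymphocyte is called a T cell. The reason is that most rat marginal zone B cells also bear CD4, nearly half at a similar intensity, which is not true in mice. Here, however, the CD4 gate sits inside a CD3 gate. B cells lack CD3 and have already been excluded, so his reading is sound.

He can finish in the normal way:

1. He should apply the same gating sequence to every animal, using his usual compensation and gating controls.
2. He should divide the events in the final gate by all live single leukocyte events, so that the denominator matches his cell count.
3. He should multiply that fraction by the spleen's viable leukocyte total.
4. He should compare diets with each rat contributing one value, and report both frequency and absolute number, since spleen size may differ.

No restaining is needed. He can report these cells as CD4 T cells.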